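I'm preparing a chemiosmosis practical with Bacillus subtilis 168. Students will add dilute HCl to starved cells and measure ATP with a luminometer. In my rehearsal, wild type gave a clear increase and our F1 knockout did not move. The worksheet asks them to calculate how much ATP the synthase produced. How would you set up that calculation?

Include an FO knockout, and give all three starved strains 5 mM glucose in parallel with acid and mock additions. Your F1 knockout might be flat because substrate-level ATP production has failed too, whereas a metabolically healthy FO knockout can still rise after acid. Species may differ, so let glucose decide.

Have students subtract only a mutant whose glucose response resembles wild type's, using mock-corrected ATP increases per biomass. The acid difference provisionally measures ATP requiring intact synthase, and any mutant rise remains unexplained. If both mutants fail, students should assign no number.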